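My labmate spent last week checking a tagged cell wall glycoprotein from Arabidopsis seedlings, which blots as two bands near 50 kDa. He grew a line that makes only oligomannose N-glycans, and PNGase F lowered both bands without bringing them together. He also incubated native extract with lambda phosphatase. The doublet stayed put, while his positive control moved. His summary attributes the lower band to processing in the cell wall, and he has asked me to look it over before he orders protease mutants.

He should treat the deglycosylated protein with phosphatase before ordering any seed. Two negative single digests can miss a difference that disappears when the enzymes are combined. His control establishes activity, but the target's sugars could be disguising a shift, and its sugars or native fold could be blocking access. Neither the mechanism nor its relevance to plants is established, which calls for a direct test.

I suggest a fresh extract containing protease inhibitors and lacking phosphatase inhibitors. After denaturing it and adding nonionic detergent to counter the SDS, he should set up a mock, both single digests, and a sequential digest with PNGase F first. All four need the same buffers, cofactors, and incubations.

The verdict rests on the sequential digest and its neighboring lane with PNGase F alone. A gap that closes only in the former suggests phosphorylation, provided that signal is conserved and inactive phosphatase fails to close it. A gap that persists after complete digestion would make processing a better bet, though still unproven.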